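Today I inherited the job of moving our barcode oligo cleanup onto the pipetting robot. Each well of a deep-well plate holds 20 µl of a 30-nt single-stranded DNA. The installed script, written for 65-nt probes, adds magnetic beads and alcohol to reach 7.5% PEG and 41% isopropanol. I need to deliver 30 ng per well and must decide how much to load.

The script needs changing first, because 41% isopropanol captures only a few percent of a 30-mer. Half recovery takes about 53%, so I will use 54.5% and expect roughly 60%, which means loading about 50 ng.

The total volume is 20/(0.625 − 0.545), or 250 µl. Each well gets 94 µl of beads (20% PEG, 2.5 M NaCl) and 136 µl of pure isopropanol, preserving 7.5% PEG. Since slight underdelivery cuts recovery sharply, I will verify the robot's alcohol dispensing and compare input with eluate in a few wells.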